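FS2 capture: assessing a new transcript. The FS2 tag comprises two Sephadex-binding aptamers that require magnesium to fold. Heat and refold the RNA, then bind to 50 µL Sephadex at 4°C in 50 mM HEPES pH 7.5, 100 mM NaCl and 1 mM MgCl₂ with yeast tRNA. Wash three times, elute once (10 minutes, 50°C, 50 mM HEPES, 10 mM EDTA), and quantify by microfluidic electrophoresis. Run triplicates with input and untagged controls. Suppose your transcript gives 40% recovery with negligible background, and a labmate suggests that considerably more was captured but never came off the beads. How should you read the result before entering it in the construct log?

If I follow one captured molecule, it spends binding and washing cold and in magnesium, held to neutral dextran only by its folded aptamers. Then it meets 10 mM EDTA, little salt and 50°C. Could carried-over magnesium keep it folded? The bead bed holds roughly 50 nmol, against 500 nmol of EDTA in even an equal volume of eluent. Chelation is fast and the tube warms within a minute or two, leaving most of the ten minutes for release. Cooling won't let it rebind, because the magnesium remains chelated.

Could it stay behind some other way? Neutral Sephadex has little grip on unfolded RNA. Some released RNA will remain in the liquid between the beads after one elution, but with a few bed volumes of eluent I estimate roughly a tenth of it. That would turn 40% into about 45%, well short of considerably more.

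I would read this as real, tag-dependent recovery and log it as 40% of input after three washes and one EDTA elution, with negligible untagged background. A large bead-bound reserve is unlikely, and most of the missing RNA probably never bound or left in the washes.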